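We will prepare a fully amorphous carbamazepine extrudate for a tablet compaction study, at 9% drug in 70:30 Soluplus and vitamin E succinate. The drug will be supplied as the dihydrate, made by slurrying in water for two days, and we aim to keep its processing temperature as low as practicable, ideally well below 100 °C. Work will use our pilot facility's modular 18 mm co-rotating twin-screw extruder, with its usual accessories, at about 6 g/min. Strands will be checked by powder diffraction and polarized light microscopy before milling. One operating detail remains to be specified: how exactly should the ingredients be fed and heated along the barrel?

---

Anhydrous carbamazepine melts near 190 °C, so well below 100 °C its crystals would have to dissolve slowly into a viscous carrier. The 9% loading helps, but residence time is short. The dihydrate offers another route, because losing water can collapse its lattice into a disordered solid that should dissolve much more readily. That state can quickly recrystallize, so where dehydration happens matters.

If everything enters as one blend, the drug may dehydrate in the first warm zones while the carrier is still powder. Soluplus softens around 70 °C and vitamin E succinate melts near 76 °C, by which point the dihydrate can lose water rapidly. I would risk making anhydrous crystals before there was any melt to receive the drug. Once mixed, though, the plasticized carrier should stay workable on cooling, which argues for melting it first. Could the drug then go straight into that hot melt? That would expose the freshly dehydrated solid to the heat that recrystallizes it. The carrier should cool first, and mixing should begin as soon as the drug arrives, while the disorder lasts.

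The order follows from that race, but the settings are experimental findings, on limited evidence. This dihydrate loses water at about 40 to 80 °C and recrystallizes near 85 to 90 °C, and the little water it releases cannot be counted on to soften the melt.

I would feed only the 70:30 carrier at the main throat, at 5.46 g/min, and melt it through two kneading blocks at 140 °C, a temperature the drug never meets. Cool it along the following zones, and set the drug port, remaining barrel and die to about 60 °C. Meter the fully hydrated drug through that port from a second feeder at 0.62 g/min, which gives 9% after allowing for its water. Put a 90° kneading block immediately after the port, followed by long-pitch conveying elements. Start at 200 rpm, with about a minute from port to die.

Measure the arriving melt before starting the drug feeder, since it can run 5 to 10 °C above the barrel. If microscopy still shows crystals, strengthen the mixing before adding heat.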